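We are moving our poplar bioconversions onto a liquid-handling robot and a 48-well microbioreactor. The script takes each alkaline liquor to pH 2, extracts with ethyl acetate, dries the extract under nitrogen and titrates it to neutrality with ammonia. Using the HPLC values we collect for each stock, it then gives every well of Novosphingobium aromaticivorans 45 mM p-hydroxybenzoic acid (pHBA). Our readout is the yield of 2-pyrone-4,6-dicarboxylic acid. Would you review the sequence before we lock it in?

Change the extraction to pH 5.5 and replace the solvent dry-down with back-extraction into plain water. Your current sequence retains other wood acids, and the titrator adds ammonia for all of them. At around four equivalents per pHBA, a well would receive about 180 mM ammonium, while conversion starts falling near 100 mM. Low yields could then simply reflect your sample preparation.

Program two extractions with one sample volume of ethyl acetate each. Follow with about twenty water washes of a quarter sample volume, replenishing solvent so that at least a third of its starting volume remains. Concentrate the pooled washes to 75 mM pHBA before titrating.

Have the script report moles of ammonia dispensed per mole of pHBA, and flag stocks well above 1 for cleanup or dilution. It should also flag wells where feed and pH control together would exceed 100 mM ammonium. Split the dose so that pHBA never reaches 20 mM.

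The procedure has had little validation, so run a few wells first. Measure recovery across the washes, include a pure pHBA control, and look for leftover substrate or protocatechuate.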